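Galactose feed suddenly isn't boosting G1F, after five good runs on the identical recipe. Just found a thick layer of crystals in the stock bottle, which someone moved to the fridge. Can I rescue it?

Yes, almost certainly. Concentrated galactose crystallises in the cold, so you've probably been feeding the weaker liquid above the crystals. The sugar itself is unharmed.

1. Warm the whole closed bottle to 37 °C, swirling regularly, without pouring off any liquid. A thick layer may take a few hours. Plain galactose in water can go to 50 °C, but don't autoclave it.
2. Once every crystal has gone, let it cool to room temperature and check that it stays clear. If crystals return, redissolve, dilute to about 0.5 M (90 g/L) and increase the feed volume to match.
3. Filter through 0.2 µm only when fully dissolved, then label it for room temperature storage.
4. Check the concentration by galactose assay, or by osmolality against a fresh standard. Any weak liquid already drawn off will have left the rescued stock stronger than labelled.

Make fresh stock if it's cloudy or discoloured, or if much was used and you can't check the strength.

If a culture is still running, measure residual galactose and top up to your usual level. Expect only partial recovery, since antibody already secreted won't gain galactose. G1F should return on the next run, and if it doesn't with verified stock, check for a media lot change affecting manganese.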